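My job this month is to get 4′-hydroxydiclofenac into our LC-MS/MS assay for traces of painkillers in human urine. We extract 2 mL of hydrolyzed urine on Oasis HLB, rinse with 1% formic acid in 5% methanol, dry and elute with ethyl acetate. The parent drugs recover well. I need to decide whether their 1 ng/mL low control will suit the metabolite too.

This metabolite is a phenolic acid, and our conditions can lose about nine tenths of some such compounds while everything else looks fine. I don't know that this one suffers, so I'll compare HLB with Bond Elut Plexa before setting the control. On both, I'll run pooled blanks and triplicates spiked before and after extraction, taking 100 × before area / after area as recovery. Every analyte goes in, because Plexa could rescue this one and drop a polar neutral. A big loss calls for another sorbent or eluent, as a higher control would only hide it.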